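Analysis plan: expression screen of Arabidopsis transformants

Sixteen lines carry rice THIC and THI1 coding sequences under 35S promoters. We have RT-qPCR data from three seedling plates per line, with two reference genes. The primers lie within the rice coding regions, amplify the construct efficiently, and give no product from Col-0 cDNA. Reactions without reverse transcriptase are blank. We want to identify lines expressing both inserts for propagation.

A qPCR signal comes from every transcript the primers recognize. When Arabidopsis carries extra copies of its own THIC and THI1, shared primers can show normal totals despite high thiamin, apparently because both native genes are turned down. Our primers detect nothing in Col-0, so they already report the transgenes alone.

We will therefore normalize to the reference genes, rank lines against a weak confirmed expressor, and propagate those expressing both inserts. Lines lacking either signal despite normal reference amplification will be dropped. No additional transcript assay is needed.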